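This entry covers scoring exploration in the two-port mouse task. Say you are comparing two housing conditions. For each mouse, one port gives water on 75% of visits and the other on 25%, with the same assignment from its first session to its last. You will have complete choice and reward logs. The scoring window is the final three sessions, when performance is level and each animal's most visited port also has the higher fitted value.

Use the standard score. Habit can pass for exploration after a reversal, when the well-practised option becomes the lower-valued one. Here the ports never change, and practice and value point to the same port throughout the window.

1. Fit each mouse's full history, updating the chosen port by Q ← Q + α(r − Q), where r is 1 for water and 0 otherwise. Use P(left) = logistic(β(Q_left − Q_right)). The early sessions are included because they help to estimate the learning rate.
2. Take the values as they stood before each choice in the final three sessions, so that an outcome cannot affect its own trial's label.
3. Mark visits to the lower-valued port, omitting missed trials, which contain no choice.
4. Divide marked visits by scored visits for each mouse, since animals complete different numbers of trials.
5. Compare housing conditions using one proportion per mouse, accounting for shared cages, because trials and cage mates are not independent.

Report the result as the plateau exploration rate, with its definition and a confidence interval for the housing difference.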